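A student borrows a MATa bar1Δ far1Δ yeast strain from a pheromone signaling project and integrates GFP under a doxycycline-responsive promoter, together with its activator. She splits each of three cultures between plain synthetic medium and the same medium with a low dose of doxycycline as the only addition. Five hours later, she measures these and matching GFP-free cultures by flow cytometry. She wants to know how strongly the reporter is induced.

**1. When can brighter yeast falsely suggest promoter induction?**

Activating the pheromone pathway can raise reporter per cell about three- to fourfold in sensitized strains, whatever the promoter, even without FAR1. Such experiments need side scatter normalization and constitutive controls.

**2. Does that apply to her cultures?**

It does not. She added only doxycycline, which does not activate the mating pathway. The strain's previous use is irrelevant.

**3. What should she calculate?**

She should subtract matched autofluorescence, divide treated by untreated fluorescence, and report that ordinary fold change with its uncertainty across cultures.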